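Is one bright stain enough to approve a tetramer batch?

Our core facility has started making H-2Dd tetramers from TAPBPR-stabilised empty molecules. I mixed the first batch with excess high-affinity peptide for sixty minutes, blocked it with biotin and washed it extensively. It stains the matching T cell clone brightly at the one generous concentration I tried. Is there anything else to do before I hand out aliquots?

**Best answer:** Hold the aliquots, because they probably still contain TAPBPR. Sixty minutes is too short for peptide to displace it from H-2Dd, even when affinity is high, and washing takes away only the free chaperone. A saturating stain can look fine anyway. Your users would discover the weakness on dilution, since half-maximal staining takes something like 2.5 times more of such a batch. Only one peptide underlies that number, so treat it as a guide.

Remake the reagent with a 10:1 molar ratio of peptide to MHC monomer, and give it a full night at 4 °C. Follow with your biotin block (tenfold molar excess, one hour, room temperature) and roughly 1,000 volumes of PBS over a 100 kDa membrane.

Make SDS-PAGE your release test. A control without peptide will show TAPBPR near 45–50 kDa. Finished material should show only heavy chain, β2-microglobulin, streptavidin and any fluorescent protein. A surviving TAPBPR band calls for longer loading and a check on peptide binding before another wash.

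Finally, run a dilution series on your clone, with refolded and irrelevant-peptide tetramers for comparison.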